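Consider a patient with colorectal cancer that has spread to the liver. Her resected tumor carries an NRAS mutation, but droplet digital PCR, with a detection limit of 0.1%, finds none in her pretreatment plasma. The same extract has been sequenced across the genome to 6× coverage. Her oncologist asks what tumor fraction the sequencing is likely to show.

A quick answer of "below 0.2%" mistakes a limit at one locus for a limit on all tumor DNA. Her plasma could show tens of percent. Even if her burden is low, ichorCNA may plateau around 5% despite this depth and low-purity settings, although many datasets yield under 3%, or zero with tumor DNA present. Determine the laboratory's floor from healthy samples outside the reference panel and independently established low-burden patient samples. Regard a result well above it as plausibly real, and compare its copy number profile with her tumor's.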